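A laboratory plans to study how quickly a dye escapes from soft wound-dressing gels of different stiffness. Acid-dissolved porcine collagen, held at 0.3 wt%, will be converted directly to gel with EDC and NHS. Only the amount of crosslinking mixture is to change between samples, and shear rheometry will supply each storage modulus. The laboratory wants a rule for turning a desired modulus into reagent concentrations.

The modulus of such a gel reflects two inputs, the EDC concentration c and the molar ratio r of NHS to EDC. Write it as G′(c, r). Scaling a mixture changes only c, so r limits which moduli can be reached.

In tilapia skin collagen, the textbook choices r = 0.5 and r = 1 give a restricted, nonlinear response. With r = 0.1, G′ climbs about tenfold, from 150 to 1,500 Pa, between 22 and 100 mM, and then levels off. A broad, steady rise is easier to invert, which makes 0.1 the natural candidate for porcine collagen, pending a calibration.

To obtain one, prepare triplicates at c = 22, 50 and 100 mM. Measure at 37 °C after 24 hours, accepting gels whose storage modulus exceeds their loss modulus. For a target G between neighboring means G₁ and G₂, interpolation gives

c ≈ c₁ + (c₂ − c₁)(G − G₁)/(G₂ − G₁).

Targets beyond reach call for retesting r and collagen concentration. For all others, cast the dressing with EDC at c and NHS at 0.1c.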